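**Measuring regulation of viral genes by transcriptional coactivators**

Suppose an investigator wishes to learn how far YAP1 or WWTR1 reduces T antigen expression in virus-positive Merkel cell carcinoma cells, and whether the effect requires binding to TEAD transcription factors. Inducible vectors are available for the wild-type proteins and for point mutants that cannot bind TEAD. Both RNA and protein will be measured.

These two questions need different controls. Induced GFP in the same vector supplies the baseline for the size of the effect, while the mutant tests the requirement for TEAD binding.

It is tempting to let the mutant do both jobs, but losing one interaction does not make a protein inert. In MKL-1 cells, YAP1 S94A and WWTR1 F52A increase T antigen transcripts and large T protein, which the wild-type proteins decrease. A direct comparison credits the whole distance between them to repression. The mutants may associate with other activating partners, though this explanation is unproven.

Induce the three lines in parallel, with biological replicates, and calculate wild type/GFP and mutant/GFP separately. Grow uninduced cultures as well, since a shift on inducing GFP points to a nonspecific effect of the inducer or of overexpression.

The choice of baseline belongs to each readout. In MKL-1, for example, the mutants remain good negative controls for CCN1 induction. Accept a mutant as the baseline where it closely matches GFP, and otherwise report each construct against GFP.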